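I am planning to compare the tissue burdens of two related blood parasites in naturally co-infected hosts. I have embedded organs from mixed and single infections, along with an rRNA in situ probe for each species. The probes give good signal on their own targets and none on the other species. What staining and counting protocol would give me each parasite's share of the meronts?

Run a genus-wide probe alongside the species probes on every specimen, and check that the species counts add up to the genus count before calculating shares. Your controls show that the probes work and discriminate, but they can still miss meronts in co-infected tissue. Dividing by their sum conceals that loss and exaggerates the better-detected parasite. Because the loss comes and goes between specimens, a pilot subset cannot clear the rest.

1. Take four consecutive thin sections per block. Use them, in order, for the first species probe, the genus probe, the second species probe, and haematoxylin and eosin.
2. Treat several single infections of each species identically. Species-probe density divided by genus-probe density estimates each probe's relative sensitivity.
3. Count meronts per unit area in matching regions, leaving out blood stages, which sit inside vessels and are no bigger than blood cells. Record species densities A and B and genus density G.
4. For each organ, tabulate A/G, B/G and the unassigned fraction, 1 − (A + B)/G. Stain repeat genus sections to measure sampling variation.
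5. When A + B equals G within that variation, report A/(A + B). When it is clearly larger, look for cross-hybridization or a weak genus stain.
6. When it is smaller, report the first species' share as A/G to 1 − B/G, with sampling error additional. Declare predominance only if the lower limit is clearly above half.

Never split unassigned meronts proportionally. Divide densities by the control sensitivities only if those are stable across specimens and the corrected sum matches G. Otherwise, keep the ranges and consider targeting another rRNA region.

These calculations have not been formally validated. They fail with a third species or unequal detection by the genus probe, so review your genotyping and compare genus staining with histology in the single infections. Wherever the genus comparison is missing, report detection only.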